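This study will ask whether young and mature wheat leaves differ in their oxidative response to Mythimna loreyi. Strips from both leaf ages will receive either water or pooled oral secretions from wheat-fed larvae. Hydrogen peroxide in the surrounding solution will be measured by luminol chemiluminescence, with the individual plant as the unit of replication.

The primary outcome will be the H2O2 increase over baseline at one, three and five hours, relative to water controls. Only runs using dialyzed secretions (3.5 kDa cut-off, retained fraction, 1:100 final) will be analyzed. Crude material inhibits light emission even at 1:500 and can erase the apparent response in rice, and neither heating nor dilution is a dependable remedy. Because transfer to wheat is unconfirmed, each batch must first show near-complete recovery of 2 µM H2O2 without tissue. Inferences will be restricted to high-molecular-weight elicitors.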